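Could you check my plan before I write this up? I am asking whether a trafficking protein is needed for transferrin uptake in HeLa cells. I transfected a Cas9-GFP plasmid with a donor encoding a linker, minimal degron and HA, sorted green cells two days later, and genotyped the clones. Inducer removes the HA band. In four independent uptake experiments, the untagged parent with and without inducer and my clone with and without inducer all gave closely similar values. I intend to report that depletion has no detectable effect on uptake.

Your GFP came from the transient Cas9 plasmid, so it was never attached to the trafficking protein. A flat result deserves suspicion when the target carries a fluorescent degron fusion, because that fusion can weaken it before induction. The vehicle cells then start out defective, and successful degradation adds little. The warning sign is a vehicle value well below the parent's, with the induced value equally low.

You have neither that fusion nor that pattern. You used a minimal degron with a short epitope, and although small tags sometimes cause harm, your clone matches its parent in the uptake assay itself. There is no lost baseline activity hiding an effect, so proceed as planned.

For each experiment, calculate the depletion effect as 1 − (uptake with inducer/uptake with vehicle). Report the mean with a confidence interval, so readers can see how large an effect you can exclude. Show the parental values and the HA blot alongside it. State that depletion did not detectably change transferrin uptake under these conditions. You do not need another construct.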